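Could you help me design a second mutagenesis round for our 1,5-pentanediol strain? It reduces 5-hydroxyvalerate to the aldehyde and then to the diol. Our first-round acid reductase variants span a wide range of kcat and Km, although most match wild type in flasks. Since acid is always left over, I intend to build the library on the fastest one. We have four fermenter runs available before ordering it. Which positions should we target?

Settle the parent before choosing positions. At fermenter flux, your fastest reductase may make enough aldehyde to damage cells, which also leaves acid unconverted. Your library could be heading in the wrong direction.

Among variants with normal flask growth and titer, estimate rates as kcat × S/(Km + S) over plausible substrate levels. Ferment wild type, the best producer, the slowest, and one bridging the largest activity gap. The slowest might win, though precedent is slim. Replicate the winner and confirm it in fed-batch, then decide whether to build on it.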